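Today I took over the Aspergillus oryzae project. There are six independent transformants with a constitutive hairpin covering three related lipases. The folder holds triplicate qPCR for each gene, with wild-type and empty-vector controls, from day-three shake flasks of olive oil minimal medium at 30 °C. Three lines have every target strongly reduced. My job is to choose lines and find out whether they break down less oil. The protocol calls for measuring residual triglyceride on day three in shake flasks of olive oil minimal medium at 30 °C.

A knockdown value describes a line under the conditions in which its RNA was collected. Even a constitutive hairpin can silence a gene in one environment and let it escape, or climb above wild type, in another. If I were scoring growth on soybeans or in a living host, I would need to measure every target there before choosing.

Here, though, the qPCR and the oil assay share their medium, temperature and harvest day. The existing screen already tells me what is silenced where I will score the phenotype. I will take the three lines with all targets reduced, and no further screen is needed.

I will set up at least three flasks per line alongside both controls, plus uninoculated medium as a baseline for the oil. At harvest I will measure residual triglyceride, biomass and total lipase activity, and keep some mycelium for routine confirmation of the targets and their untargeted paralogs. I will attribute slower breakdown to silencing if the independent lines agree and the empty-vector strain resembles wild type.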